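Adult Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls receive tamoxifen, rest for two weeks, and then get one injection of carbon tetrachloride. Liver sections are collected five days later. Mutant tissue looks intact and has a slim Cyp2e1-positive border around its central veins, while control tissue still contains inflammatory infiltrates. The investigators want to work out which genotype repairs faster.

Reading less residual damage as faster repair assumes equal starting damage. But remaining damage equals initial damage minus damage repaired, so intact tissue can mean that nothing died. Prior endothelial Wls deletion can prevent detectable injury despite residual Cyp2e1, although few mice have been examined. Other zonation mutants remain partly or fully susceptible, so staining cannot supply the starting value. It must be measured and matched. Therefore, inject carbon tetrachloride first, follow with three daily tamoxifen doses, and confirm comparable day 2 ALT/AST and early necrosis before comparing recovery.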